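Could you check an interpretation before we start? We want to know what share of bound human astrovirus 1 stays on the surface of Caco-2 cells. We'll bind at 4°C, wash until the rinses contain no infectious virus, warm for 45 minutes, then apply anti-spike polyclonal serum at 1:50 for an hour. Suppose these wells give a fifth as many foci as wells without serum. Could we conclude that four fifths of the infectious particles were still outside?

Leftover free inoculum would be most people's first objection, but your washing deals with that.

I'd look harder at the step from "can still be blocked" to "hasn't yet gone in". Whenever progress is defined by resistance to a treatment, the apparent timing belongs partly to that treatment. Something that acts beyond the step of interest makes that step look late. Here you would label everything the serum suppresses as surface virus, and so probably overstate the surface pool, perhaps inventing a long pause at the membrane.

In this system, genome release is half complete at about 43 minutes, while half-escape takes about an hour with a monoclonal and two hours with polyclonal serum. Uptake has to precede release, so those escape times can't simply be uptake times. Concentrated antibody may obstruct entry in progress or delay detectable infection, though neither idea has been tested.

You could therefore conclude only that a fifth had escaped this serum under these conditions. To describe escape properly, fix the dilution, exposure and temperature, verify near-complete neutralization at time zero, and sample at 30, 60, 120, 180 and 240 minutes. For the share that is physically outside, inactivate surface virus by a chemical or biochemical method that uses no antibody.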